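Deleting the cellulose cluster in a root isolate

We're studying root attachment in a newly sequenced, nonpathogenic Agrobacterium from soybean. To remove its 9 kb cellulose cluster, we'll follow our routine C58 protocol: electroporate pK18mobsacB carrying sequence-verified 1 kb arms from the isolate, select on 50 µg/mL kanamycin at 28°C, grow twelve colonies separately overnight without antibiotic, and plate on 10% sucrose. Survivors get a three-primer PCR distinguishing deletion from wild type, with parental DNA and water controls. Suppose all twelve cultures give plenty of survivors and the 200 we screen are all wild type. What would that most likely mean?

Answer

Start with what a sucrose survivor can be. It may have looped out an integrated plasmid, it may still carry the plasmid with sacB no longer working, or it may never have had the plasmid. All three grow on that plate, so plentiful colonies say little about recombination.

Failed counterselection is common enough, but it fits your PCR poorly. An unresolved integrant carries the deletion junction alongside the intact cluster, so a typical three-primer assay should show a deletion product in at least some of those colonies. A lethal deletion would give only wild type, but cellulose synthesis is generally dispensable for agrobacteria in culture, and an essential gene hidden in this cluster is a long shot. Biased resolution is also possible, although equal 1 kb arms from the isolate itself give little reason for a skew as severe as zero in 200 across twelve separate lines.

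That leaves the question of whether the plasmid was ever there. Your only evidence for integration is growth on 50 µg/mL kanamycin, a concentration borrowed from C58. Wild agrobacteria vary in aminoglycoside susceptibility and can throw spontaneous resistant colonies. Integration requires both DNA uptake and a rare crossover, and an unfamiliar restriction system could make it rarer still, so even a low background could supply all twelve picks. Those cells would grow overnight, ignore the sucrose and genotype as wild type, while your parental and water controls behaved perfectly.

My reading would be that the twelve colonies were kanamycin background and never integrants, which tells you nothing about whether the isolate needs cellulose. I am fairly confident of that, since one untested assumption explains the whole result. Before starting, plate cells electroporated without DNA on a kanamycin series at your real plating density, and choose a concentration that stays clean. Then take colonies on to sucrose only after a PCR across a vector-to-chromosome junction confirms the first crossover.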